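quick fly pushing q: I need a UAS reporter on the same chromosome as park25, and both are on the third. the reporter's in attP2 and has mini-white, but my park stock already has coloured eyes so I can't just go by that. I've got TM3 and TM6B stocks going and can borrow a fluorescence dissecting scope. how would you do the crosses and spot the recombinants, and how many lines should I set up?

I'd recombine them in females, pick up the reporter by fluorescence or PCR, and identify park25 by PCR. Set up about 50 reporter-positive lines, or 100 if choosing blind. attP2 is at 68A and park is at 78C, near the centromere, so expect only roughly 10% of reporter chromosomes to carry park25.

First cross park25/TM6B to the reporter stock and collect non-Tubby, non-Humeral virgins, which are park25/reporter. They must be female because males don't recombine. Cross 15 to 20 of these to TM3/TM6B males, or your TM6B stock, and collect sons carrying TM6B. Mate each son singly to three or four balancer virgins, then take him for a single-fly DNA prep once larvae appear. Test for park25 with primers spanning the deletion, and for the reporter with primers inside the insert. From positive vials, intercross siblings carrying the candidate chromosome over TM6B. Use TM3/TM6B virgins for the single-male crosses if you can, so the flies you want are simply Humeral and non-Stubble.

The scope only helps with a GAL4 present. If the reporter is fluorescent, cross the park25/reporter virgins to a strong homozygous driver instead, ideally on the second, and use glowing sons for the single-male crosses. That halves the PCR, but their other third chromosome is unmarked, so found each stock from one glowing, balanced son and then cross out the driver. For a one-off, I'd just do the PCR.

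Do check why the park stock has coloured eyes. If it's just a wild-type white gene on the X, use park males and white-background reporter virgins in the first cross. Half the candidate sons will then have a white background, and you can pick those with the paler mini-white colour.

Keep two or three independent recombinants, and confirm reporter expression and the homozygous park phenotype of abnormal wing posture and poor flight. TM6B is the handier balancer because you can pick homozygotes as non-Tubby larvae.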